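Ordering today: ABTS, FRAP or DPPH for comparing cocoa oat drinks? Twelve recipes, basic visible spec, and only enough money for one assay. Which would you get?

I'd get FRAP. It's cheap, repeatable and responds well to cocoa flavanols, with little contribution from oat protein.

Order TPTZ, ferric chloride and Trolox, plus sodium acetate, acetic acid, HCl, acetone and 0.22 µm nylon filters if needed. Mix 300 mM acetate buffer (pH 3.6), 10 mM TPTZ in 40 mM HCl and 20 mM ferric chloride at 10:1:1 daily. Add 50 µL extract to 1.5 mL and read at 593 nm after 30 minutes, against 100 to 800 µM Trolox.

Cloudiness is the main nuisance. Extract 3 mL of drink with 7 mL acetone, dilute and include sample blanks without TPTZ. Centrifuging first may discard antioxidants held on cocoa particles, so react the well-mixed extract and filter just before reading, treating standards and blanks alike. If centrifuging first gives matching results on two contrasting recipes, use that for speed.

ABTS is better if recipes differ in added iron or you want protein antioxidants counted. I'd choose DPPH only to match existing data.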